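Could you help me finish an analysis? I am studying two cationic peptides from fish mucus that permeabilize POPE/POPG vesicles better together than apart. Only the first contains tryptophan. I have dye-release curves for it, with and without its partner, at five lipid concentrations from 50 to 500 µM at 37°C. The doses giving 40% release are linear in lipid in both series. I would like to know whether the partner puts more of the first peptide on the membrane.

Dye escapes after peptide has bound, inserted and opened defects, and your partner peptide could influence any of those stages. Your lines therefore give apparent coefficients, which may lie severalfold above fluorescence values. Support for that expectation is limited, so let spectra decide.

1. Recreate both series without dye, at the original incubation concentrations, time, temperature and buffer.
2. Collect full emission spectra under stirring, exciting at 280 nm. Subtract blanks containing everything except the first peptide.
3. Describe a known concentration of that peptide in buffer with a log-normal curve.
4. Model every sample as that curve, with only its height adjustable, plus a freely fitted log-normal curve for bound peptide. Confirm that the latter is blue-shifted.
5. Multiply the known concentration by the free curve's height relative to the reference to obtain F. Bound peptide per lipid is x = (P − F)/L, for total first peptide P and lipid L.

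Compare x with and without the partner at matching P and L. Do this throughout your range, since a partner can shift partitioning severalfold and concentration trends can reverse. Check the mixtures for aggregation by dynamic light scattering.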